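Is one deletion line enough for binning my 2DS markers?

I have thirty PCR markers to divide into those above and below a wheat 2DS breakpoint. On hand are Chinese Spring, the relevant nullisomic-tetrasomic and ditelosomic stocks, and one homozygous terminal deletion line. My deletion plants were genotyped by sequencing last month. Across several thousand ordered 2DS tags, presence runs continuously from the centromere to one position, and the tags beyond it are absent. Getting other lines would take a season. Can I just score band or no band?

Yes, for this boundary and these plants you can.

A single line is risky when all you know about it comes from cytology. A broken chromosome sometimes picks up a small distal fragment that banding cannot reveal, as in wheat 4AL-13. Markers on the fragment amplify and get wrongly assigned near the centromere. The usual protection is to require that they also amplify in lines with more distal breaks.

Your tag data already tell you what those lines would. A retained fragment would show as a patch of present tags within the missing region, and your plants have no such patch. Go ahead in the ordinary way.

1. Use DNA from the plants that were genotyped, so that the known structure applies to your samples.

2. Confirm each marker's arm. It should amplify in Chinese Spring, fail in the stock lacking 2D, and fail in the ditelosomic that carries only 2DL. If the same band persists without 2D, redesign the assay for specificity.

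3. Run the confirmed markers on the deletion line alongside euploid DNA and a water blank. Include a control product from another chromosome so that a failed reaction is not read as a deletion.

4. Call a marker proximal if its band is present. Call it distal if its band is absent and the control product amplified. Repeat any faint or failed reactions.

5. Describe the boundary by the last present tag and the first absent tag. Those positions are more dependable than the catalogue fraction length.

6. Before adopting any marker to flank a gene, compare its placement with the genome assembly or a genetic map.

More lines would give you finer bins, but they are not worth a season for the two-way split you want.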